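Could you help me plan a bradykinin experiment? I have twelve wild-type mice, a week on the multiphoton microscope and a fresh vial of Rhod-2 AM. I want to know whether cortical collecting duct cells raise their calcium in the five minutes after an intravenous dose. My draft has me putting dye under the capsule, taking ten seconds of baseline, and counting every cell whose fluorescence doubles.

Your draft could mislead you in both directions. Dye under the capsule scarcely labels these ducts, with or without an anion transport inhibitor, giving false negatives. Properly loaded cells can roughly triple their fluorescence spontaneously, so your doubling rule would then give false positives.

Spend the first session establishing micropuncture, as the conditions are provisional. Dissolve the dye in DMSO and bring it to 100–200 µM with saline. Immobilise the kidney, give a green filterable tracer, and aim for the tubules that light up late. Infuse slowly into or just alongside them at several spots, then leave 30 minutes. Proceed only when flowing collecting ducts have visibly more cytoplasmic signal than uninjected ones.

In the remaining mice, extend the baseline to five minutes and take one frame per second, assigning animals to bradykinin or vehicle. Subtract background and divide each trace by its level between peaks. Compare the groups on each animal's change in average signal and peaks per minute. Drop the responder count, since loading is probably patchy, and finish each recording with local ATP as a positive control.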